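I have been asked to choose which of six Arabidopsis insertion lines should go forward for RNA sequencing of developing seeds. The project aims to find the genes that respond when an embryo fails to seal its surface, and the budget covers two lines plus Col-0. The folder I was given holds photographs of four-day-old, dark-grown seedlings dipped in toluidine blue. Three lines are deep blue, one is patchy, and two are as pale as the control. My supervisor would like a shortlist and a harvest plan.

Before choosing anything, I need to stain embryos dissected from these lines when they fill the seed but have not yet dried. The photographs show the barrier after germination. A line can seal normally in the seed and leak later, perhaps because elongation strains a weak cuticle, so picking the bluest seedlings could spend our budget on embryos with no barrier defect.

I will tag opening flowers and stain a Col-0 age series to set the harvest day. Going early would be useless, since even normal embryos only begin resisting dye around mid torpedo. I must also check that each line has reached the same stage, or I could end up selecting for slow development.

Uninjured embryos will go into baskets for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, followed by five tap-water rinses. I will photograph plenty alongside undyed controls and score malformed ones separately.

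The shortlist will come from lines whose embryos stain while Col-0 stays largely clear. Blue seedlings will count as supporting evidence.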